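You might think that the best-scoring match between clusters of neural responses and task variables reveals how many variables a brain area encodes. It tends to give too few. Correlated variables probably merge into one cluster, and the score also penalises extra variables. The general point is that things a method cannot separate get counted once.

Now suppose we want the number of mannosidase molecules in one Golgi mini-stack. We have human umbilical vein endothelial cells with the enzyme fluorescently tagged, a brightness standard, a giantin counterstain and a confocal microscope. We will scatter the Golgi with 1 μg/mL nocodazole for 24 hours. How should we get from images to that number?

Again we must infer units from groupings. A fluorescent spot corresponds to a cluster, and the stacks within it to the variables, although here the merging is physical. Count two stacks as one and we credit it with double the enzyme.

About half the spots can be dimers in such cells, making the average 50% too high. Not every lab finds this, so we check. Outline objects on deconvolved giantin images and measure their lengths. Allow about 0.6 μm per stack, calling objects below 0.9 μm single and those around 1.2 μm double, and verify a sample by electron microscopy. Then divide each cell's total molecules in those objects by its total stacks.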